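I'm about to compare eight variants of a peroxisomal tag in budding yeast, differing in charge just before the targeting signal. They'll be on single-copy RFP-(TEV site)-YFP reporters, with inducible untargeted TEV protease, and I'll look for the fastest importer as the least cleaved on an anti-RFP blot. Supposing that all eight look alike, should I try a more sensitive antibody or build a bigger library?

Best answer: Both options keep survival of the substrate as the sign that it has been moved. That works only while the thing attacking it stays behind. When a pathway transports proteins without stripping off their partners, the attacker can be a passenger, and early arrivals get damaged along with the stragglers.

Your likely passenger is TEV protease, which probably enters peroxisomes on the reporter, though this hasn't been shown directly. Good variants would look as heavily cut as poor ones. You could already own a tag that's tenfold better at beating the protease, and sharper bands or more candidates wouldn't reveal it.

Keep your eight and ask where their RFP goes. Any that is severed before import has no tag and stays cytosolic, while any severed afterwards is already enclosed. Adjust induction to cover about a hundredfold range of protease, and include cells lacking it. On the confocal, check that YFP stays punctate, then choose a single level with measurable red signal in both places. Rank the variants by mean RFP brightness in the YFP puncta divided by that in the cytosol, correcting both for background. Then retest the leader on your real cargo, since the residues ahead of the signal affect import.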